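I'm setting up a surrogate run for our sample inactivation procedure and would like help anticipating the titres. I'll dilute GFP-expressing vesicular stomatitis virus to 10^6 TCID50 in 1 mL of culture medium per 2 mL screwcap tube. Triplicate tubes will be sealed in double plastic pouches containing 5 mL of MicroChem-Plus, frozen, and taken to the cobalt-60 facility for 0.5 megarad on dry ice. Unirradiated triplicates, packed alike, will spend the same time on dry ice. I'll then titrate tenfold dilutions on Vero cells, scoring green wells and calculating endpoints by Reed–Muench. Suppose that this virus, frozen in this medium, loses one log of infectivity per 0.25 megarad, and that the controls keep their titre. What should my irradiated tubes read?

At one log per 0.25 megarad, your 0.5 megarad dose removes two logs, taking each tube from 10^6 to about 10^4 TCID50/mL.

The titre would be higher if the surrounding disinfectant intercepted a substantial share of the dose. However, cobalt-60 gamma rays are very penetrating, and it takes roughly 11 cm of water to halve the primary beam. Your 5 mL of mostly aqueous liquid will spread into a layer a few millimetres thick, removing perhaps 1–2%. Even a pool a centimetre deep would remove only about 6%, costing at most around 0.1 log of inactivation. That is smaller than the usual scatter of a tenfold endpoint titration, which is roughly 0.3–0.5 log.

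The shielding is therefore negligible, and the two-log prediction holds. Expect about 10^4 TCID50/mL in the irradiated tubes against 10^6 in the controls, or about 1% survival. You will still see green wells at the lower dilutions, with the Reed–Muench endpoint arriving two tenfold steps earlier.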